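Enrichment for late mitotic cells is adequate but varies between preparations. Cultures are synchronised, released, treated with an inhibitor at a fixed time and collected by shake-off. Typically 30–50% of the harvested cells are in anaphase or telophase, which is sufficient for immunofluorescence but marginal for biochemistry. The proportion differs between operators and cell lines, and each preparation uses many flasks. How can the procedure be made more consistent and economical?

The fixed collection time is the likeliest source of variation, because anaphase and telophase are brief and release kinetics differ between lines and operators. Run one time course per line, then time each preparation from a small DNA-stained sample, initially adding inhibitor when most cells reach metaphase. Drug lag may also differ between lines, so test a few addition times in small wells. Dose earlier if cells escape into G1, or later if they stall in metaphase.

Move the shake-off before release, too. After a single thymidine block, collect cells in 40 to 50 ng/ml nocodazole for about four hours, shake off, pool, wash and release in one tube at 37°C. Sample every ten minutes from 30 minutes. This excludes interphase cells and differences between flasks.

Standardise confluence, wash duration and medium temperature, since cool washes delay spindle recovery. Large dishes and smaller lysis volumes cut costs.

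If synchrony remains poor, add a one-hour hold in 10 µM MG132 after nocodazole, wash it out and recalibrate, provided transient proteasome inhibition suits your assay.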